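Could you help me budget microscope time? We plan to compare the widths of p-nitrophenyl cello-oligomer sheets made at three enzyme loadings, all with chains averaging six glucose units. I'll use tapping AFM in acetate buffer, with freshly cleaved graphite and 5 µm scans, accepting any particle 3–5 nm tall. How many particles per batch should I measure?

Before counting, notice that you are admitting particles on one dimension and comparing them on another, while they lie on a foreign surface. A support may rearrange small assemblies, or retain only some of them, and their height need not betray the change.

On graphite, your material appears as soft, round features that the tip tracks poorly. They stand about 3.5 nm high, against about 4 nm for the rigid sheets seen on mica, so your filter would pass them. More particles would only tighten the error bars on unreliable widths, and you could miss a real effect of enzyme loading.

Put all three batches on freshly cleaved mica. Spread 60 µL of a 4 mg/mL aqueous suspension over about 1 cm², air-dry for 16 hours, rinse with deionised water, and rehydrate in 50 mM sodium acetate, pH 5.0. Dilute, never-dried adsorption is untested, so allow a night before each booking. Measure isolated sheets in a pilot session, and set your sample size from the spread of those mica-bound widths.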